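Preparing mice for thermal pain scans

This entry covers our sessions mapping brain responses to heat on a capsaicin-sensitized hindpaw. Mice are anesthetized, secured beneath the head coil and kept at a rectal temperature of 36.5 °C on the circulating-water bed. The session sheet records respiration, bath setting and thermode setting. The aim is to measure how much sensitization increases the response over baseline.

1. **Calibrate thin fiber-optic probes in the bore.** Some underread by several degrees at high field.
2. **Once the core is steady, measure where skin meets the bed above the pipes.** This is the essential check. The bed makes up the whole body's heat deficit through one patch, which can reach 44–47 °C with a normal core and a back near 35 °C. Nociceptor firing begins at about 40–42 °C.
3. **Log mid-trunk and front contact, back, scalp and air individually.** An average conceals the hottest site.
4. **If contact tops about 39 °C, warm the enclosure.** Use a grid, separate floor and shell heaters, and air near 36 °C. Lowering the bath alone causes hypothermia.
5. **Keep rectal, belly and back readings within about 0.5 °C of target.** Their agreement shows that warming is even.
6. **Compare them with the stimulus measured on the paw.** Skin may fall short of the thermode setting, and background heat could rival it. Whether this blunts fMRI responses remains untested.
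7. **Repeat after changing the bed, coil or airflow.** The temperatures above are only a guide and depend heavily on the setup.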